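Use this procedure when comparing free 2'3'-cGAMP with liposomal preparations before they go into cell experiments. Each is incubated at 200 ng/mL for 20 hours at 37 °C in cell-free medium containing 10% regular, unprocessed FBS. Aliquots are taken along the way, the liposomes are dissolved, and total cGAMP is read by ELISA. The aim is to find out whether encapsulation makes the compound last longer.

Plan for substantial breakdown of the free compound. Overnight survival would be the expectation with charcoal-stripped FBS, which can be missing the activity that hydrolyzes cGAMP. This medium contains regular FBS, so soluble ENPP1 is present and a conventional serum stability assay is appropriate.

1. Sample at 0, 1, 3, 6 and 20 hours, because an endpoint alone may miss most of the decline.
2. Collect each aliquot into an ENPP1 inhibitor on ice before dissolving the liposomes. Otherwise the enzyme will attack the newly freed cargo.
3. Dilute initial samples by the input concentration divided by the curve midpoint, which gives 1:100 for a midpoint of 2 ng/mL. Read later samples at 1:100 and 1:5, since protected and unprotected levels may differ widely.
4. Run free cGAMP with an ENPP1 inhibitor present throughout, to verify that its disappearance is due to the enzyme.
5. Divide each concentration by that preparation's initial value, so that loading differences cancel. A larger surviving fraction in liposomes indicates protection.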